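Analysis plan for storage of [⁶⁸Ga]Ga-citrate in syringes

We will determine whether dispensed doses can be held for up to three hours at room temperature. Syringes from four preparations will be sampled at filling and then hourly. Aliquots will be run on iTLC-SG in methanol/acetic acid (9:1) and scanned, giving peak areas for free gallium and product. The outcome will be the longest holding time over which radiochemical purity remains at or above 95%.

Peak areas will be interpreted in the ordinary way. Free ⁶⁸Ga can be mistaken for Ga-citrate when Whatman paper is developed in aqueous acetate/acetic acid, because part of it can move to the product's position. Reports of this differ by laboratory, and sites using that system should compare their own eluate and product strips. The present study uses iTLC-SG in methanol/acetic acid, which resolves free gallium from product, so that concern gives no reason to change the assay or adjust its results.

For every aliquot, the analyst will subtract background, integrate the product peak and express it as a percentage of all activity on the strip. Values will be tabulated by preparation and sampling time. Each preparation will be judged individually, so that a good average cannot conceal a failing syringe.

The holding time will be set at the last sampling point up to which all four preparations have remained at or above 95%. If none falls below that limit, the full three hours will be adopted.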